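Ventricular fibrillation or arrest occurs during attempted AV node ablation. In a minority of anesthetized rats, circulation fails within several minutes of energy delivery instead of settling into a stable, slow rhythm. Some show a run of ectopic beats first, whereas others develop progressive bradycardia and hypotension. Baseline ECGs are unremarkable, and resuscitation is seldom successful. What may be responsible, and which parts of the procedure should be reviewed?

The likeliest cause is energy spreading beyond the node, injuring ventricular myocardium or its arterial supply and provoking ectopy and fibrillation. The bradycardic deaths may instead reflect an inadequate escape rhythm, bleeding or hypoxia. Review these in order:

1. Check energy and placement. Use an insulated electrode (with a depth stop if it penetrates), the lowest effective power, and bursts of one to two seconds. Stop once block appears, and reposition if ventricular runs occur. Confirm good return plate contact.
2. Have ventricular pacing ready before ablation, since a large lesion can destroy the escape focus. Start around 250 to 300 beats per minute at twice capture threshold, then wean gradually.
3. Look for bleeding or compression. Inspect the atrium and aortic root, retract with a moist swab, and release traction between burns. Energized needles can stick and tear the myocardium on withdrawal. If the puncture bleeds, try resting a polished, blunt tip about 0.8 mm across on the surface between the fat pad and aorta. Avoid touching the aorta, a usually fatal problem with 2 mm tips. Results vary between labs, so check bleeding and lasting block in a pilot.
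4. Check support. Maintain 37°C, ventilate with oxygen at roughly 6 to 8 mL/kg and 70 to 80 breaths per minute, and favor titrated isoflurane over xylazine or medetomidine, which worsen bradycardia.

Pacing is the quickest discriminator. If it restores the pulse, the escape rate was inadequate, whereas capture without recovery suggests hemorrhage, hypoxia or pump failure. Necropsy each loss for clot and lesion position.

For fibrillation, start cardiac massage immediately and defibrillate if equipped. If losses continue, pause and refine the settings in nonrecovery animals with your veterinarian.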